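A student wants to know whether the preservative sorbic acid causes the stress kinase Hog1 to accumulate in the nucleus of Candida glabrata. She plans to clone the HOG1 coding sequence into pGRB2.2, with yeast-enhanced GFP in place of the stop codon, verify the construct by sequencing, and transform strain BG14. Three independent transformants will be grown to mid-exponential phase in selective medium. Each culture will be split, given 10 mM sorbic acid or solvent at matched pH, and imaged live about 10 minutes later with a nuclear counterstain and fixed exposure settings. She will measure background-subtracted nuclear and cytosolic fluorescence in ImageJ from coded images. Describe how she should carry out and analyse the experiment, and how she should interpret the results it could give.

Sorbic acid enters cells mainly undissociated (pKa about 4.8), so both media should be buffered near pH 4.5. Once inside, it acidifies the cell and can dim GFP substantially. Nuclear pores equilibrate protons, however, so both compartments should dim together, preserving their ratio provided the signal stays well above autofluorescence. Identically treated untagged cells, with counterstain, supply that background.

Handling can also move Hog1, since pelleting, drying and medium changes are stresses. Raised nuclear signal in the controls could hide a response, but this is readily avoided by counterstaining beforehand, imaging in the treatment medium and recording GFP before any ultraviolet exposure.

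The tag could impair Hog1, but it would have to disrupt phosphorylation or transport to mislead here. C-terminal GFP fusions of yeast Hog1 generally retain both, and a brief 0.5 M NaCl treatment would confirm responsiveness.

The plan is therefore sound. She should grow the transformants without uracil, stagger treatments to keep timing equal, outline nuclei from the counterstain and measure cytosol away from vacuoles. Nuclear-to-cytosolic ratios from roughly 100 unsaturated cells per condition should be averaged and compared as three treated and solvent pairs. A consistent rise shows that sorbic acid causes nuclear accumulation of Hog1-GFP, though it does not measure kinase activity. An unchanged ratio with a good salt response means no detectable accumulation at this dose and time, while failure of both is uninformative. Dimming alone says nothing about localization.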